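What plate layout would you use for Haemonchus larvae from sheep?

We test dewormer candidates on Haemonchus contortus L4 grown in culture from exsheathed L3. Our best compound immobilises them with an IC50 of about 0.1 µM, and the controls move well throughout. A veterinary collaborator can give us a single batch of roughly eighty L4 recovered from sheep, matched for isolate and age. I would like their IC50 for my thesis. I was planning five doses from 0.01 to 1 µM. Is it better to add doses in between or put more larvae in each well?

Use the larvae to reach much higher concentrations. If your top dose is 1 µM, even a tenfold loss of sensitivity leaves you without the upper half of the curve.

The warning comes from heartworm. Its cultured L4 move for weeks while remaining stunted, and larvae grown in a host can be around a hundredfold less sensitive to moxidectin, or more. Frailty in culture is the likely cause, although that is unproven. Active controls therefore do not establish normal sensitivity. The evidence is slim even for heartworm and may not carry over to Haemonchus, so design the plate to measure whatever shift exists.

1. Aim for a ceiling of 300–1,000 times your cultured IC50, which is 30–100 µM.
2. Make up those doses in complete medium ahead of time and inspect them for precipitation. Stop at the highest that stays dissolved, and quote nominal concentrations.
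3. Keep one dose at the cultured IC50 and place the rest above it. Vehicle plus 0.1, 0.5, 3, 10, 30, 60 and 100 µM gives you ten larvae per condition. The vehicle wells need as much solvent as the top dose.
4. Test cultured L4 at the same time over their normal range, with identical medium, exposure time and scoring. Record length and moulting in both groups to see whether their development differs.
5. Fit percentage immotile = bottom + (top − bottom) × C/(IC50 + C), where C is concentration.
6. Quote an IC50 only if your observations span 50%, and describe it as approximate if the curve has not levelled off. If immobility stays under half, state that the IC50 is greater than your highest usable dose.

Divide the sheep-derived IC50 by the cultured one to get the shift for your compound. Even a large ratio would not by itself show resistance or mean that the compound will fail in sheep.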